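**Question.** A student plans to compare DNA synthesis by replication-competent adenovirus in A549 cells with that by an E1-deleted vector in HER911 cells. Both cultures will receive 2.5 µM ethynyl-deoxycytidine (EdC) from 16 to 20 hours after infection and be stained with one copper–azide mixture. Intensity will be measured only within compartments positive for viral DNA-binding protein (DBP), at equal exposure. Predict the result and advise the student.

**Model answer.** Unequal percentages of infected cells would be the obvious concern, but measuring only DBP-positive compartments keeps uninfected cells out of the average.

The difficulty is that the two samples have different hosts, and each host must prepare the label for use. Equal concentrations in the medium need not give equal supplies at the polymerase. A difference in brightness can therefore come from cellular metabolism even when synthesis is identical.

That argument alone does not say which sample will suffer, but the behavior of these lines is known. The A549 compartments will stain clearly, while those in HER911 will be close to background. The explanation probably lies in which substrates the cellular kinases accept, and E1 itself has not been shown to be responsible. The student would wrongly conclude that the vector hardly replicates.

EdC cannot usefully report adenoviral replication in HER911, and moving to HEK293 would meet the same failure. Both cultures should instead receive 50 µM 5-vinyl-2′-deoxyuridine (VdU) for the four-hour pulse. After fixation, permeabilization and far-red DBP staining, they need fresh 50 µM acridine orange–6-methyl-tetrazine for 4 hours at 37°C. An ordinary tetrazine dye cannot replace this intercalating one. Because the lines may also handle VdU unequally, the student should confirm any difference in synthesis by counting genomes with qPCR, and judge staining in each line against its own infected control given probe without VdU.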